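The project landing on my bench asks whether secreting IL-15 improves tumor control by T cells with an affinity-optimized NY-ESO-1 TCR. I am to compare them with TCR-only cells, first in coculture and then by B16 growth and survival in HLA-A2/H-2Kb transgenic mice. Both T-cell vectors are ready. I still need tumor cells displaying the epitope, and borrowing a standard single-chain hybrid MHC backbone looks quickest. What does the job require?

Above all, I need a target the TCR can see, and that rules out the shortcut. B16 cells with this epitope in a mouse-β2m hybrid trimer, whether Y84A or disulfide-trapped, get no response from T cells quite capable of killing pulsed targets. Both arms could look useless for reasons unrelated to IL-15.

I'll build the version with the human β2m leader, human β2m, tyrosine retained at 84 and H74L. I can't say which differences are essential, so they all go in. B16 tumors carrying it grow normally in these mice without preconditioning, and T cells with an affinity-optimized TCR slow their growth and extend survival. That gives me a baseline for judging the cytokine.

Human β2m staining will tell me about surface expression. For recognition, I want killing and cytokine release above a matched irrelevant-epitope trimer. If those are flat, I'll put the same T cells on my line and on untethered-hybrid B16 loaded with 10 µM C9A peptide, both pretreated with IFN-γ, at two effectors per target. Specific killing of just the loaded cells would direct me to my construct. I'll schedule the mice as soon as the trimer line is specifically recognized.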